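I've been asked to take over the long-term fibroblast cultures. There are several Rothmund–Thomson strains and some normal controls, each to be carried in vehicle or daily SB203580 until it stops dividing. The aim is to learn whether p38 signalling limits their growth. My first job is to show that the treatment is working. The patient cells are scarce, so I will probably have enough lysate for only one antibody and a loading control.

Phospho-HSP27 (Ser82) can hold steady in Rothmund–Thomson fibroblasts whose p38 is inhibited, even as it drops in normal cells. That rules out the antibody I would ordinarily pick, since an unchanged band would use up my sample without telling me whether the drug had failed. Phospho-p38 won't help either. SB203580 stops the kinase from working, and its own phosphorylation may even rise.

My one antibody should therefore be total MK2, which shows the state of p38's immediate substrate as a mobility shift. I'll collect matched vehicle and drug flasks of each strain early, because senescence can push p38 activation in either direction. I need the 45–50 kDa region well spread out, with a loading control far from it, such as vinculin.

I'm looking for a doublet with vehicle that becomes just the lower band with drug. If the upper, activated form survives, I'll check the stock and feeding records. Without a vehicle doublet, I have no answer yet.

The HSP27 discrepancy is only thinly documented, so if spare lysate turns up, I'll see whether our strains show it.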